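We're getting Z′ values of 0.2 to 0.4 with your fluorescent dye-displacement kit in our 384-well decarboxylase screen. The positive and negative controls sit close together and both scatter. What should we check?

Start with the signal window, since close controls make even modest scatter costly. Run 16 wells each of reporter with substrate and reporter with the product amine at full conversion, all without enzyme but with your screening buffer and DMSO.

If those separate cleanly, the reaction is probably making too little product. Titrate enzyme and time, and check the pH and PLP, typically 10 to 50 µM. Compare your inhibitor control with no-enzyme wells too, as incomplete inhibition narrows the gap.

If they remain close, something is probably competing for the host. Add buffer salts, DMSO, substrate and enzyme storage buffer individually to find it, then reduce it or desalt the enzyme. If your kit uses cucurbit[6]uril and DSMI, try DMSO first, since routine screening levels displace much of the dye. Titrate to find your limit, which may be as low as 0.005%. To meet it, use aqueous stocks or dilute a separate reaction into the reporter, checking that product remains detectable. Retitrate host against dye in the final buffer, aiming for roughly 50 to 80% of dye bound, because excess host soaks up product without changing the signal.

If the enzyme-free wells also scatter by more than about 5%, check dispensing and reading. Use black nonbinding plates with at least 20 µL per well, spin out bubbles, and optimise gain and focal height. On a plate map, stripes suggest the dispenser, while edge effects suggest evaporation or temperature.

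Reading initial slopes often helps because it removes well-to-well offsets. Resume screening once two or three control plates exceed 0.5. If the product standards still barely separate with fresh reagents, send technical support the raw values and buffer recipe.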